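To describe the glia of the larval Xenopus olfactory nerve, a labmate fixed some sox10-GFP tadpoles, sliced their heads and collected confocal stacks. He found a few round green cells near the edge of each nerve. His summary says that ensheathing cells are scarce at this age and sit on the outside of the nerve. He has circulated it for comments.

Most people would first boost the signal with anti-GFP, but that still shows the same sparse, round cells, whose identity remains open. He should stain for vimentin instead (1:250, two nights, 4°C), counterstain nuclei, and reslice full-depth stacks to confirm that processes surround axon bundles. This typically reveals about 300 fusiform putative ensheathing cells across the nerve's whole thickness. The green ones should simply be called "sox10-GFP-positive cells." Not all labs get the same result, so he should check both markers in his own material before revising the summary.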